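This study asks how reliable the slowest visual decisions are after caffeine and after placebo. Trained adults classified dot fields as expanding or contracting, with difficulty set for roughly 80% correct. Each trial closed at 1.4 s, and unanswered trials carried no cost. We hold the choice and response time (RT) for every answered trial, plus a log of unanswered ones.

We expect accuracy to approach 50% at 1.4 s. A familiar time limit can progressively lower the evidence people require without any penalty, so the plateau from a truncated fixed-bound model would probably be too high.

Our primary outcome will be fitted accuracy at 1.4 s, with its group confidence interval, because the slowest bin includes earlier, better answers. For each participant and treatment, we will fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), constraining b1 ≥ 0 and selecting a by least-squares grid search.

We will infer urgency only if a steep decline to near chance accompanies rare omissions. Drift variability large enough to mimic that decline would leave too many trials unanswered. Fixed-bound and urgency models, both with drift variability, will be compared on omissions, late accuracy and BIC.

Published findings are mixed and the endpoint is partly extrapolated. We will therefore verify that the RT tail is smooth and that our regression does not falsely reach chance on simulated fixed-bound data.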